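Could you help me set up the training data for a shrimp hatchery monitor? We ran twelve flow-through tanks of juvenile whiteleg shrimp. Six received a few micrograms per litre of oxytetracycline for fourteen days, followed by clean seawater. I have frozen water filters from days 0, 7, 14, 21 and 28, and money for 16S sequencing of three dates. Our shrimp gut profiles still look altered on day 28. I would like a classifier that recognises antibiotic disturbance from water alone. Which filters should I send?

Send day 14 first, as it should give the clearest contrast. Add day 0, then day 21 to test fading.

Do not let the gut results set your water labels. Exchange plausibly flushes out both drug and suspended bacteria, and in fish tanks water can resemble controls within a week while skin stays altered. Low doses can also need two weeks to show in water. Calling days 14 and 21 disturbed could leave half your positives looking normal, inviting false alarms.

1. Set aside test tanks, and mark baseline and control water undisturbed.
2. In the training tanks, calculate Bray–Curtis dissimilarities at equal read depth.
3. For each date, run PERMANOVA against that day's controls, permuting whole tanks. Compare treated-to-control distances with control-to-control and baseline distances.
4. Call treated water disturbed only where excess divergence appears. Mark control-like dates "no detectable disturbance", omit ambiguous ones, and record dosing separately.
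5. See whether test-tank scores rise and then fall.

These timings rest on limited cold-water fish evidence, so let your own distances decide for shrimp.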